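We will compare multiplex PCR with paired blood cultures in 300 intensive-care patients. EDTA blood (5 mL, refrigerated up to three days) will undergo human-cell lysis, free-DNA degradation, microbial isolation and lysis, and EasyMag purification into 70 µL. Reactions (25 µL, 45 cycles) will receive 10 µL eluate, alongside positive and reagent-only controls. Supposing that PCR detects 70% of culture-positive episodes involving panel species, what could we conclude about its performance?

Let's imagine that every control passes and we still miss infections, then work backwards. Controls added at the PCR stage can't see losses during preparation. Organisms damaged by antibiotics or three days of refrigeration could release DNA, which we then deliberately degrade, while tough cells might resist lysis. Some loss is likely, and inhibition in individual eluates would also go unseen. These would be real misses by our workflow, however, so they could explain the 70% without making it wrong.

Next we have sampling. Taking 10 of 70 µL means testing about 0.7 mL of blood, against typically 20–40 mL cultured. At one organism per mL, a reaction would contain none about half the time, even with perfect recovery. Dead but intact cells and multicopy targets help, but sampling alone could account for many misses.

Could contamination inflate the figure? At 45 cycles, stray DNA from extraction could amplify while PCR-only blanks stay clean. It would have to match the cultured species in the same patient repeatedly, which is unlikely except perhaps for skin staphylococci. It matters more for PCR-positive, culture-negative samples.

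We could conclude that this whole workflow, storage included, has about 70% sensitivity relative to culture for panel species. If we had, say, 40 such episodes, the confidence interval would be roughly 55–83%. Missing three in ten means it cannot replace culture or rule out bloodstream infection. The figure doesn't establish specificity or show which step loses the signal; spiked blood carried through storage and extraction would address the latter.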